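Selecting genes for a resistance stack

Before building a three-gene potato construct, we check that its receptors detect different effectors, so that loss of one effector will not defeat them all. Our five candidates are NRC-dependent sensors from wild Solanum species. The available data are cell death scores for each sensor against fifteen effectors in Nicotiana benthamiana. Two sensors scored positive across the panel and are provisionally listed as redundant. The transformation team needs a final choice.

Rescore those two sensors in nrc2/3/4 plants with a quiet donor helper before calling them redundant. Foreign sensors can trigger N. benthamiana's NRCs with no effector present, so different specificities can produce identical rows.

1. Infiltrate each sensor alone into knockout and wild-type leaves. Collapse only in wild type points to the host's helpers, and changing promoters may not cure it. Sensors that are quiet and functional in wild type need no replacement.
2. Express each donor species' NRCs from 35S in the knockout, with and without the affected sensor. Reject any that kill, because sharing a species does not ensure a quiet pairing.
3. Confirm the remaining helper with an established compatible sensor and effector, so that blank spots are meaningful.
4. Rebuild the rows in the knockout by mixing sensor, helper and one effector per spot. Begin at OD600 0.2 and read on day three.
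5. Accept hits only when effector-free and unrelated-sensor controls stay healthy, since both partners must be required.
6. Pick complementary sensors and test resistance in stable transformants, because responses to overexpressed effectors may not protect plants.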